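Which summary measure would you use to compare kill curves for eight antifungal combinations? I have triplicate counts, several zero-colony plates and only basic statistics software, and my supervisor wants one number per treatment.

For overall activity, I would use the area under the log10 CFU/ml versus time curve, expressed as the average log reduction from the starting count. It reflects speed, depth and regrowth, and needs only a spreadsheet.

If lasting clearance is what matters, as when choosing a fluconazole partner against Candida, use the starting log count minus the final log count instead, ideally at 72 h. Fast killing with regrowth can give the same area as slow, sustained killing, and fluconazole combinations that tie at 24 h can end far apart. If your curves stop earlier, run them to 72 h before calling the killing sustained.

To get the area for each replicate, average each pair of consecutive log counts and multiply by the hours between them. Add these, divide by the total duration and subtract the result from the starting log count. A value of 2 means the culture averaged two logs below its inoculum. Use identical time points throughout, and report the mean and standard deviation of the three values.

Where a sample yields no colonies, substitute the detection limit, which is 10 CFU/ml if you plated 100 µl undiluted. Flag those treatments because their killing may be underestimated, and recalculate with half the limit to see whether the ranking holds.

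Compare the replicate values by one-way ANOVA with Tukey's test, provided the triplicates are independent cultures. Three plates from one culture count as one replicate, so in that case just describe the ranking.

Treatments that finish below the detection limit are tied for clearance, although time to reach it and stay there separates them on speed. Whichever measure you use, give your supervisor the curves alongside the numbers.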